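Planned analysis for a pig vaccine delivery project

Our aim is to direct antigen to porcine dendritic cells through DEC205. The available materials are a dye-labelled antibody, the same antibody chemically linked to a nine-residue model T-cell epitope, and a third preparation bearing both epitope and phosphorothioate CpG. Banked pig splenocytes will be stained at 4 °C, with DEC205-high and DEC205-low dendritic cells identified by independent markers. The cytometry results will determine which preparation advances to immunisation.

Rationale. Brighter staining of DEC205-high cells will not suffice as proof of selective delivery. A minimal epitope can anchor its carrier antibody to dendritic cells without the receptor, even when they are chilled, and an attached oligonucleotide can do likewise. We will therefore examine each component's contribution. Support for the peptide route comes from a single mouse epitope, so its presence in pigs is an open question.

Controls and dose. Each conjugate will be paired with an irrelevant antibody of the same isotype and similar loading, since an unloaded control is blind to these routes. These pairs and the cargo-free antibody will be titrated on both populations between 0.3 and 120 nM. We will work at 30 nM if that lies below the plateau.

Main experiment. Cells will be pretreated for 15 minutes with buffer, unlabelled antibody (100 µg/ml), free unbiotinylated epitope (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM). Paired and triple treatments will expose routes that are otherwise masked.

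Calculation. For each animal and population, median intensities will be converted to fraction blocked = (unblocked − blocked)/(unblocked − background). Because routes overlap, we will not rescale the fractions to total one.

Interpretation. Signal that persists under receptor blockade will not automatically be classed as Fc binding or aggregates. If soluble epitope largely suppresses the isotype-epitope control while partly suppressing its targeted counterpart, we will conclude that the epitope binds cells. Suppression by oligonucleotide will indicate a CpG route.

Decision. Epitope binding will trigger a redesign, preferably as a genetic fusion with the complete antigen and otherwise with an extended peptide. Acceptance requires staining that disappears under receptor blockade and a loaded isotype close to baseline. We will reassess both criteria after any addition of CpG.

Follow-up. Immunised pigs will be assessed for uptake and T-cell priming alongside animals given the matched isotype conjugate, because binding and immune response may rank the preparations differently.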